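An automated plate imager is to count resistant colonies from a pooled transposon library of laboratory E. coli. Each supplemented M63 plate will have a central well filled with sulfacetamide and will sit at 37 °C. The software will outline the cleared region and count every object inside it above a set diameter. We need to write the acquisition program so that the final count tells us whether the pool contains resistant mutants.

Start from what the camera records. A mutant is counted only when its colony crosses the size threshold. If colony i crosses at time tᵢ and imaging ends at T, then

count(T) = number of colonies with tᵢ ≤ T.

A zero therefore means either that nothing can grow or that every crossing time exceeds T. The final image cannot distinguish these.

For many antibiotics on this medium, T = 48 hours is late enough. With sulfacetamide, resistant colonies are slow to emerge inside the zone, and automating the count does nothing to speed them up. Nor can T be calibrated from drug-free growth, because the mutants grow normally there.

The value of T has to come from practical experience, in which seven days recovers resistant mutants. That figure has not been optimized against shorter runs.

Finally, the count includes any background growth accumulated by T, so the control must share the same endpoint. Program seven days at 37 °C, protect the plates from drying, load matched parent-only plates, and compare the two sets of day-seven counts.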